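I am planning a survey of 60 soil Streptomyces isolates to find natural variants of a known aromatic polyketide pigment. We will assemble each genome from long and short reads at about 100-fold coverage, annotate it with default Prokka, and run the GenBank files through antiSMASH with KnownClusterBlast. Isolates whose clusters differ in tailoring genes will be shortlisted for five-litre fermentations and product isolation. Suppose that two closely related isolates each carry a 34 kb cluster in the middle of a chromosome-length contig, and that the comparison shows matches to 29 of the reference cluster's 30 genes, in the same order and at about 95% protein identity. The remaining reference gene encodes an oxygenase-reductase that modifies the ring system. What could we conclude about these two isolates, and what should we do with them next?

The tempting reading is that both isolates have lost the oxygenase-reductase and make a pigment with an altered ring system. However, KnownClusterBlast compares annotated proteins, so a gene that is present in the DNA but absent from the Prokka file would give the same result.

A contig break cannot explain the missing match, because the clusters lie mid-chromosome. A random sequencing error is unlikely to recur in two hybrid assemblies at 100-fold coverage. Divergence beyond recognition is also improbable when the neighbouring proteins are about 95% identical.

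Annotation failure is harder to dismiss. Prokka can miss a reading frame, and by default it discards coding sequences that overlap predicted RNA genes, so even a spurious tRNA call could remove an intact gene. antiSMASH would ordinarily inherit that omission. Agreement between the isolates offers no protection, since nearly identical DNA run through the same software should produce the same mistake. Nor does the 34 kb length establish a deletion without an alignment to the reference.

The supported conclusion is therefore that both isolates carry a close relative of the known cluster, with one gene unaccounted for. That much is nearly certain, but gene loss is unproven, and an intact, unannotated gene seems somewhat more likely in so conserved a cluster.

Before shortlisting either isolate, search the reference protein against both complete assemblies with tblastn and inspect the DNA between the expected flanking genes. An intact reading frame there would predict the known pigment and remove the reason for scaling up, while a close copy elsewhere could supply the same activity. If the gene is truly deleted or disrupted, compare small-culture extracts with the known pigment by LC-MS, and commit to five litres only if a different product appears.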